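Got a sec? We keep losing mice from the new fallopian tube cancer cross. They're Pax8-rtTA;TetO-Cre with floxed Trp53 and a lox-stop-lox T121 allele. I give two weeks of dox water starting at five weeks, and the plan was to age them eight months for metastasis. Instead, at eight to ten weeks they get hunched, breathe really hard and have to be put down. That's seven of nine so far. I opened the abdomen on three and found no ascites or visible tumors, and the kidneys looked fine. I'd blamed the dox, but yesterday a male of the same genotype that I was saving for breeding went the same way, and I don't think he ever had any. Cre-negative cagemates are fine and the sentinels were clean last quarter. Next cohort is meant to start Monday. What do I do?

Hold Monday's cohort and open the chest of the next sick mouse. This is very likely a hugely enlarged thymus compressing the lungs. Pax8-rtTA;TetO-Cre can recombine in thymic epithelium without dox, even when the oviduct shows no leak. T121 then disables all three RB proteins, freeing E2F and driving overgrowth that kills at around two months. That would explain the breathing, the clean abdomens and the male, though check his cage records to confirm he was never exposed.

Thymic lymphoma from p53 loss is less likely with such early, consistent onset. A more remote candidate is a thyroid mass pressing on the trachea, since thyroid expresses Pax8. Healthy Cre-negative cagemates make dox toxicity and infection unlikely.

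Look for a pale mass above the heart, and open the neck too. Weigh the thymus against a Cre-negative littermate's, freeze a piece, and fix the rest with the lungs, thyroid on the trachea, kidneys and reproductive tract. H&E with keratin and CD3 stains should separate expanded epithelium from sheets of lymphoblasts. Also take two or three mice of the full genotype that definitely never had dox, and run recombination PCR on thymus, thyroid, oviduct and tail. Recombination in an enlarged thymus from those mice confirms the leak in your colony, though thymocyte DNA may dilute the band.

If it is leak, less dox won't help, and this cross won't reach eight months. The quickest rescue is to grow oviduct organoids from young mice, induce them in culture, and transplant them under the ovarian bursa or into the ovarian fat pad. Use immunodeficient hosts if your background is mixed. Monday's females could be your donors. For tumors arising in place, validate and move to Ovgp1-iCreERT2, or deliver adenoviral Cre into the oviduct of mice lacking TetO-Cre. Those routes also avoid a thyroid problem.

Meanwhile, tell your vet, check the remaining mice daily, including untreated ones, and euthanize at the first breathing change. Keep Cre and T121 in separate parents so you stop losing breeders, and save the oviducts from every induced female, because they may already show early lesions.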